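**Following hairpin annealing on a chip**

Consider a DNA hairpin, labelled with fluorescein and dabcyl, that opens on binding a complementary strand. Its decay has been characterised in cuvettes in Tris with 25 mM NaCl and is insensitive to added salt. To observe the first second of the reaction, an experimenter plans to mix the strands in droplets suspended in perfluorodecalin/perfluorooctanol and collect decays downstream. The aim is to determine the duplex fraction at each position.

Prepare all aqueous feeds with 150 mM NaCl, 25 mM Tris at pH 7.5 and 0.2 mM MgCl2. Retaining the original buffer is unsafe because, in this carrier, low salt can distort a decay that is entirely indifferent to salt in bulk solution. Raising the salt removes the distortion. The interface is implicated, although the mechanism is unsettled. Since the concentration required may vary between hairpins, verify that droplet and cuvette lifetimes and amplitudes agree for both reactant and product. If they differ, raise the salt further in both formats before measuring kinetics.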